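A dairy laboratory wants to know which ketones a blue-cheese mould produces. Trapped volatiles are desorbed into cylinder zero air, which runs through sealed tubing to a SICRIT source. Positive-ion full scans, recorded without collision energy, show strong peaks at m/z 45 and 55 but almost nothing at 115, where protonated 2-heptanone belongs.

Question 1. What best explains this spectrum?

The carrier is almost water-free. Ionisation can still proceed by proton transfer, but from m/z 29, probably N₂H⁺. This releases roughly 330 kJ/mol, fragmenting small ketones almost completely, so 2-heptanone may well be present.

Question 2. Should you search for its NO⁺ adduct instead?

No. Expect mainly the fragments that collision-induced dissociation of MH⁺ gives, including 45 and 55.

Question 3. How would you check this inferred mechanism?

Look for 29 in a blank. Then humidify the carrier, isolate any restored 115, fragment it and compare with the dry scan.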